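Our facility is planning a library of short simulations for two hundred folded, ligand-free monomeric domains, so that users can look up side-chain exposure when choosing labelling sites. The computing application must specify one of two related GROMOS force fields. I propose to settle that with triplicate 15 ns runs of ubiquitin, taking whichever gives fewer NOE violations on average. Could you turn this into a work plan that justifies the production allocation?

Make production conditional on a broader pilot. Under these conditions, structural results vary more among proteins and among repeat runs than between force fields. Average NOE differences amount to hundredths of an ångström and fall within the noise, so the ubiquitin score is a weak basis for two hundred domains.

1. Select about five proteins spanning the library's folds, each with an experimental structure and NOE bounds. Run each in triplicate with both force fields, using identical settings. These thirty runs are the most valuable part of the plan.

2. Calculate the force-field difference within each protein for size-normalized RMSD, hydrogen bonds, surface area, secondary structure and NOE violations. Look for reversals between proteins or measures. Give surface area close attention, since your users will rely on exposure.

3. Put pooled NOE scores beside the individual ones. Runs that occupy different conformations look worse when scored alone. For each proton pair, average r^−3 over all analyzed frames of the three runs and raise the result to the power −1/3. Add up the amounts by which these distances exceed their bounds, then divide by the total number of reported NOEs.

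4. Sort the largest violations by residue and examine them in the structure, because a single residue can dominate. Rescore questionable assignments as ambiguous, with pseudoatom corrections, under both force fields, and retain both scores. Relaxed bounds reduce violations for correct assignments too, so have the assignment verified if it decides your choice.

5. Reserve time to try more proteins if the preference differs among the five. One suitable analysis is a mixed-effects model with a fixed force-field term and random terms for protein and nested replicate, omitting replicate for pooled scores. Apply false-discovery control and repeat with each protein removed. Conflicts between metrics remain even in large sets.

Apply for the pilot first. Adopt a consistent leader as the working choice, or, if there is none, choose by your users' priorities and document the gains and losses with effect sizes.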